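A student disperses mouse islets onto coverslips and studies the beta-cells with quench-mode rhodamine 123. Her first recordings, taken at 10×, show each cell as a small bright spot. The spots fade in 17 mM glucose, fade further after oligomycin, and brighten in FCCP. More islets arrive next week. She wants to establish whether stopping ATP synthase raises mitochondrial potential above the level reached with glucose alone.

She should repeat the recording at high resolution and judge potential from mitochondria-free parts of the nuclei, while monitoring mitochondrial brightness separately.

**1. Why can the first recordings not settle the matter?**

Each spot blends cytosolic light, which falls on hyperpolarization, with at least ten times as much mitochondrial light. Oligomycin can weaken the larger component without raising potential, even in cells that respond normally to FCCP. This is known from insulinoma lines and needs checking in her primary cells. With no visible nuclei, her existing oligomycin step must remain uninterpreted.

**2. How should she collect and read the new images?**

She loads 10 µg/mL dye for 30 minutes at 37°C and rinses. Using a 60×, NA 1.4 objective and pixels of about 0.2 µm, she films baseline, glucose, oligomycin and then 1 µM FCCP. Spatial high-pass filtering isolates the mitochondria, and a maximum projection through time reveals everywhere they have been. She selects nuclear areas outside that footprint, measures them in unfiltered, background-corrected frames, and divides by baseline, checking for a rise with FCCP.

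These areas stand in for the cytosol, so fading there indicates hyperpolarization. Steady nuclei alongside falling whole-cell and filtered mitochondrial signals point to the artifact.

**3. How can she verify and quantify the answer?**

Nuclear amplitudes are only semiquantitative, so she bathes fresh cells for 2–3 hours in nonquenching 7.5 nM TMRM, a bis-oxonol plasma membrane reporter, and 1 µM each of zosuquidar and tetraphenylborate, never withdrawing them. Following the treatments, she tracks TMRM decay for 20 minutes in valinomycin, antimycin and oligomycin. Potassium steps to 80 mM come next, then total depolarization with gramicidin and paraformaldehyde in high potassium. Kinetic modeling of redistribution, with measured dye binding and mitochondrial volume fraction, yields millivolts. A real increase is possible, while no increase suggests near-maximal potential without ruling out ATP synthesis.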